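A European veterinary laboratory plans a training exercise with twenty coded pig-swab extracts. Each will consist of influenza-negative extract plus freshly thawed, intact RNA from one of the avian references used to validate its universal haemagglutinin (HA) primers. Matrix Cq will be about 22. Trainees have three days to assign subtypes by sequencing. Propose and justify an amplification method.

Scarce or degraded template is the obvious concern, but the RNA will be intact and plentiful.

The subtler issue is whether one detector covers every variant, since forms that differ at its recognition sites can read as absent. With natural European swine infections, universal HA primers validated mainly on avian strains can fail on most swabs, even strong positives, probably through mismatch. Those samples warrant a pool containing one short-amplicon pair per swine lineage.

That problem arises when templates fall outside the primers' proven range. Here the pigs contribute only background material, and every HA comes from a reference that the pair is already known to amplify.

The ordinary method is therefore appropriate. Trainees should run the universal HA RT-PCR under its validated conditions, with the usual positive and no-template controls, then purify and sequence each product and assign its subtype against reference sequences.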